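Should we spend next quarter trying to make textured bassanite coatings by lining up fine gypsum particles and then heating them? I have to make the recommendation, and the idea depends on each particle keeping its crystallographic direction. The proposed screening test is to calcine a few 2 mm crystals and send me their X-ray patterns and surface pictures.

That screen could make me drop a workable idea. In one pure natural gypsum, big crystals give unoriented bulk bassanite despite parallel surface needles, yet powder ground before heating diffracts locally like single crystals.

I'll have ours ground to micrometre size, heated for 1 hour at 130 °C and examined by electron diffraction over 400 nm areas, within about 3,400 electrons/Å² at 200 kV. Single-crystal bassanite patterns would support inheritance in fine particles without proving that a coating will align. If several grains give them, I'll recommend a small pilot.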